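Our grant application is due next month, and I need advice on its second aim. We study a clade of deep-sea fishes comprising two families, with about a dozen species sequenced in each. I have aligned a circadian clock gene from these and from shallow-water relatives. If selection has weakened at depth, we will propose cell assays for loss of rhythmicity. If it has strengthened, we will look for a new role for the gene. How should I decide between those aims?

A quick test of all the deep-sea fishes together could commit you to the wrong aim for an entire family. RELAX raises reference dN/dS values to one shared power, K. One family can drive significant intensification (K > 1) even while the other, living just as deep, is relaxed (K < 1).

1. Map any verified inactivating mutations, and mask the disrupted codons.
2. Settle on the two families as your partitions now, then obtain a provisional pooled estimate.
3. Test each family with its internal branches. Name the same shallow-water reference both times, leave the other family unlabelled, and adjust for multiple tests.
4. Compare directions as well as p-values, checking them against branch-model dN/dS and the mutations.

Matching directions justify a single aim. Opposing directions call for an aim for each family, with the rhythmicity assays directed at the relaxed one. Describe a nonsignificant family as undetermined, and present loss of rhythm as a hypothesis, because relaxed genes can remain functional.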